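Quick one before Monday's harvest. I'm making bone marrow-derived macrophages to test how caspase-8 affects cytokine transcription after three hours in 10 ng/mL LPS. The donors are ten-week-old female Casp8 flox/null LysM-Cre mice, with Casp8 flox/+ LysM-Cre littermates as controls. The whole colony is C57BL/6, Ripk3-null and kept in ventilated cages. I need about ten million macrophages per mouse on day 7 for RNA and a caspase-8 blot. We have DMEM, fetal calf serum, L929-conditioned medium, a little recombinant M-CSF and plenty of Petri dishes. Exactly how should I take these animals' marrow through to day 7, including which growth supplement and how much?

The thing we are trusting most is that macrophages losing caspase-8 will grow like their controls. There is a real case against that, because LysM-Cre becomes active during differentiation, and caspase-8 loss can unleash necroptosis. L929 medium is undefined and could supply signals that encourage it. We might then harvest a healthy-looking plate consisting mainly of cells that escaped deletion.

But that death pathway needs RIPK3, and our whole colony lacks it. Deleted cells should therefore survive both differentiation and three hours of LPS, so we have no reason to add a necroptosis inhibitor or spend our scarce recombinant M-CSF. Both genotypes will see the same conditioned medium, and both carry Cre and the Ripk3 deletion, which keeps the comparison fair.

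Could the marrow itself be abnormal? Losing caspase-8 and RIPK3 throughout the body causes lymphoproliferative disease, but our lymphocytes retain a functional Casp8 allele, and these donors are young. LysM-Cre deletion can be incomplete, although we have only one floxed allele to remove, and the planned blot will show how much protein remains.

Yield should be comfortable too. Two femurs and two tibias usually provide some 30–50 million nucleated cells, and plating about 30 million should give us well over ten million macrophages. Untreated Petri dishes let us lift them gently, and replating on day 6 leaves them a night to settle before stimulation.

We can confidently use the standard protocol. Flush femurs and tibias aseptically, strain at 70 µm, and spin at 300 g for five minutes. Seed six 10 cm Petri dishes per mouse, each with five million nucleated cells in 10 mL DMEM, 10% serum and 20% L929-conditioned medium, at 37 °C, 5% CO2. Add 5 mL on day 3. Lift with cold PBS-EDTA on day 6, replate equally in that medium, and stimulate on day 7.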